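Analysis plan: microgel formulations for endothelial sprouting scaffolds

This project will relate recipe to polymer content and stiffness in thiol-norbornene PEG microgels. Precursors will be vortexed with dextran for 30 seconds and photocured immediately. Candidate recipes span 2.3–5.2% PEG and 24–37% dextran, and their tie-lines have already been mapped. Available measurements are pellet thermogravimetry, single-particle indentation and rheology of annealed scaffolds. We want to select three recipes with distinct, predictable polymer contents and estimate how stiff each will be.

The primary predictor will be overall PEG concentration, P. The PEG-rich endpoint describes equilibrium, while vortexing appears to partly homogenize the phases before they gel. Ranking recipes by endpoint could therefore predict absent differences or reverse the true order.

1. We will prepare independent replicate batches at 2.3, 3.6 and 5.2% PEG. This span exceeds twofold because the expected response is less than proportional. All recipes will lie well inside the two-phase region, with the dextran-rich phase in excess.

2. We will log the interval from mixing to illumination and remake delayed batches. Waiting around half an hour can raise polymer content, and an hour can eliminate most of the yield.

3. Pellets will be washed, swollen in water and packed identically. Their polymer fraction will be the mass lost at about 350–425 °C divided by wet mass.

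4. The main analysis will fit fraction = a + bP without forcing the line through zero. We will obtain each recipe from P = (target − a)/b, within the calibrated range only.

5. We will compare batches at 3.6% PEG on two well-separated tie-lines. Similar pellets will support the model. If they follow their endpoints, we will revise it, since our process may be nearer equilibrium.

6. We will calculate the dextran-rich to PEG-rich volume ratio as VR = [(Pt − P)/(P − Pb)] × (ρt/ρb). Pt and Pb are the PEG concentrations in the PEG-rich and dextran-rich phases, whose respective densities are about 1.0 and 1.1 g/mL.

7. Modulus will be regressed on both P and VR, with dextran varied at fixed P to separate them. We expect it to increase with P and decrease with VR. Because individual particles scatter widely, we will test predictions on omitted formulations and confirm trends by scaffold rheology.

Prior evidence is confined to one polymer pair, and homogenization is an inference. Reported fractions will include interstitial water and thus understate concentrations inside particles.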